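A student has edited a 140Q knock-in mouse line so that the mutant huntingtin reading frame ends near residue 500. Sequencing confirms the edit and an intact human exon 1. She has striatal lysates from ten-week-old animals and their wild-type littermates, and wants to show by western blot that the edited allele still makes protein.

**Which antibody and membrane should she choose?** She should use mEM48, which detects soluble fragment and aggregates, on nitrocellulose. At native expression, 1C2 may overlook the fragment despite its repeat, and PVDF may lose it.

**Where should she look?** Despite the long reading frame, she should expect an exon 1-sized product around 50 kDa on gradient Tris-glycine, or around 100 kDa on Tris-acetate.

**How can she check, given that other laboratories report mixed results?** She should confirm that the band comigrates with exon 1 transgenic protein of similar repeat length and is missing from the wild-type littermates.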